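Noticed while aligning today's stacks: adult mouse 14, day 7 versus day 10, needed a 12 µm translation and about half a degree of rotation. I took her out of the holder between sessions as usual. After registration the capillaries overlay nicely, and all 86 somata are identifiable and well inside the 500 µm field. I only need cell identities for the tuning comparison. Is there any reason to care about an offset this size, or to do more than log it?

No, logging it is enough. A 12 µm shift and half a degree of rotation are ordinary after remounting a mouse. That rotation moves a point at the edge of your field by only 2 to 3 µm, and registration has already corrected it. With the capillaries overlaid and all 86 somata identifiable, you have the evidence you need that these are the same cells in essentially the same plane.

Save the transform with the session, make sure the ROIs you extract from are in the matching coordinates, and go ahead with the tuning comparison. Keep using day 7 as the reference for later sessions so that small alignment errors don't accumulate.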